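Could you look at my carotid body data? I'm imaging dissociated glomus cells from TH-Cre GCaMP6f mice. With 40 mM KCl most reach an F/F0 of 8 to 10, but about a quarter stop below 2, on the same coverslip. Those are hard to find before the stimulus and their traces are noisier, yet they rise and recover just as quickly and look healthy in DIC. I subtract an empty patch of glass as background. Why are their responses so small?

Most likely those cells express little GCaMP, and their calcium responses are normal. Empty glass corrects for camera offset and bath background, but leaves the cell's own autofluorescence, which can be substantial in mitochondria-rich glomus cells. That inflates F0 and compresses the ratio. For example, 100 units of GCaMP rising tenfold over 10 units of autofluorescence gives about 9, whereas 1 unit rising tenfold gives 1.8. Low expression also explains why they are noisy and hard to find, yet have normal kinetics.

The quickest check uses data you already have. Plot peak F/F0 against background-subtracted F0, and expect the ratio to climb with brightness and then level off. Next, image glomus cells from a Cre-negative littermate at identical settings. If they are nearly as bright as your weak cells at rest, you have your explanation. Include KCl in that run, since flavin fluorescence can shift with stimulation. TH-Cre can label chromaffin cells unevenly even with a Rosa26 reporter. Glomus cells may differ, so stain for GFP and TH to check expression directly.

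A less likely possibility is that they really admit less calcium, through enzyme damage or because they are a different cell type. To separate these explanations, finish a run with 5 to 10 µM ionomycin in 2 to 5 mM calcium. Poor expressers will still stop at a low ratio, while cells with weak calcium entry will rise far above their KCl peak. In that case, shorten the digestion and check that they are TH-positive. High resting calcium is a poor fit, as it would make them bright at baseline.

For future experiments, report (F-F0)/(Fmax-F0), with Fmax from ionomycin, so that both expression and steady autofluorescence cancel. For existing recordings, express any test response as a fraction of that cell's KCl increase, or apply one baseline brightness cutoff across all groups and report the dim cells' counts and responses separately. Subtracting average autofluorescence is unreliable in the dimmest cells because it leaves a denominator near zero. Drawing ROIs on the KCl image will help you find them, and I wouldn't call them a low-responding subtype on this evidence.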